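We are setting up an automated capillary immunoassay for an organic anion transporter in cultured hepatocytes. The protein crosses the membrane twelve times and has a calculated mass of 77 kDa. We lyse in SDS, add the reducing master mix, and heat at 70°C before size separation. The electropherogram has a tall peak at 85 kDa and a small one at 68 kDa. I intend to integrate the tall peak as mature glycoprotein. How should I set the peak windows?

Establish which peak is the monomer before fixing any windows. Multipass proteins can aggregate irreversibly in the sample tube, whatever instrument follows. After SDS lysis and moderate heating, an aggregate can form the tallest peak, roughly 25% above a glycosylated monomer that migrates below its calculated mass.

Make a reference from the same cells. After freeze-thawing with protease inhibitors, collect membranes at 100,000 g for 30 minutes at 4°C. Solubilize overnight at 4°C in buffered saline containing inhibitors and 1% dodecyl maltoside, and clear by centrifugation. Denature the supernatant in reducing SDS buffer overnight at room temperature, skipping the kit's heating step. Check that your final detergent concentration suits the instrument, then run this alongside your usual lysate.

Signal that moves from 68 to 85 kDa with your usual treatment points to aggregation. Confirm by holding the reference extract at 37°C for 0 to 2.5 hours and watching for the upper peak to grow. A peak unaffected by handling may be a modified form. The spacing is not established across proteins or instruments, so take your windows from these paired traces.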